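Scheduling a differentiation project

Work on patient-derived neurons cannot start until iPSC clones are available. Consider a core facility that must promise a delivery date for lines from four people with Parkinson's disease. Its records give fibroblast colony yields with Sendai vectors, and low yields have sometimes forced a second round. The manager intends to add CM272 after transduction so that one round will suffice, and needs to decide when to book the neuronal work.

The usual approach is to schedule around the expected boost and keep reserve wells in case it disappoints. Its flaw is the assumption that the worst outcome is near baseline. Here every treated well may be empty, costing a month and the patient cells.

CM272 makes chromatin more receptive to reprogramming factors, increasing lentiviral and episomal yields about threefold. It also elicits interferon response genes, the likely obstacle for a vector that must continually replicate its RNA. Reserve wells share that obstacle.

Build the calendar on a compatible process. Either retain Sendai and remove the additive, or establish episomal delivery with treatment after transfection. Calculate cells to seed as colonies required divided by the efficiency measured for that process, using only untreated records for Sendai. Then book the neuronal work at about 30 days plus the facility's normal expansion and quality control time. CM272 does not shorten the wait for colonies.

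Support for this incompatibility is narrow, and its cause remains unconfirmed. A few side wells with vehicle controls can examine it, provided no delivery date depends on them.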